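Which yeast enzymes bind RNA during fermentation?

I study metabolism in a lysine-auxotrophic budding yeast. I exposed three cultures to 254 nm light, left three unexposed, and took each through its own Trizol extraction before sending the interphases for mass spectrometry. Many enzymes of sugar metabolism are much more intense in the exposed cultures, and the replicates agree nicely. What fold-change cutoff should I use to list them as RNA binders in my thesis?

No cutoff will settle this. When crosslinked complexes collect at the interphase, more free protein is recovered with them. Your unexposed tubes lack those complexes, so they underestimate background in every replicate, and extra extractions won't cure that. For now, write "UV-enriched candidates." To go further, do the following, above all steps 1 and 5.

1. Use your auxotroph for SILAC with heavy and light lysine. Irradiate one culture and **mix equal amounts of cells before extraction**, so both contribute free protein equally.

2. Precipitate selectively, because methanol precipitation also collects free protein. Emulsify the guanidinium-phenol suspension with chloroform, add lithium chloride in isopropanol, and alternate gentle inversion with one-minute rests at least five times. Vortex, pellet, rinse with 95% methanol, deplete DNA, and repeat.

3. From the irradiated (CL) and unirradiated (nCL) channels, calculate the bound-to-free ratio, S/N = (CL − nCL)/(2 × nCL). The bound share of recovered protein is (CL − nCL)/(CL + nCL), which is not cellular occupancy. For overall purity, divide summed CL − nCL by summed CL + nCL.

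4. Rank your enzymes beside known binders by S/N and abundance. Distrust trace proteins and S/N below 1, and require S/N above 3 to compare growth conditions.

5. **Claim binding only after an RNase-dependent shift.** Before adding any protease, immunoblot equal aliquots with and without RNase. Attached RNA slows a protein on SDS-PAGE, so digestion should strengthen its normal band. Here S/N = (treated − untreated)/untreated. Include unirradiated material, Pab1 as a known binder, tubulin as a negative control, and an RNA stain to confirm digestion.

An absent or unchanged band leaves the question open and calls for an independent in-cell assay. The evidence for this workflow comes mainly from human cells, so check that your yeast preparation retains RNA with little RNase-insensitive protein, and adjust the precipitation if needed.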